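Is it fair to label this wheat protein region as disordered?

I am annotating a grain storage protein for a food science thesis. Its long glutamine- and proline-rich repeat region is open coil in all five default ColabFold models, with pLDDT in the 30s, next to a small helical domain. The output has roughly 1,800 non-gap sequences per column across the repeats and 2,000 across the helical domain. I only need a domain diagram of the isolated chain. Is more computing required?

AlphaFold2 draws much of its structural information from the sequences aligned at each position, so the meaning of a coil depends partly on local depth. With low-complexity repeats, ColabFold's MMseqs2 search sometimes supplies almost none. In that situation you would search again with Jackhmmer before interpreting the model.

Your repeats have about 1,800 sequences per column, nearly as many as the folded domain. The search has plainly covered them, and there is little reason to repeat it with another tool.

Go ahead with the diagram. Set the boundary using the pLDDT trace and the predicted aligned error plot, and label the repeats as "low complexity, predicted disordered". Give the software version and settings in the legend, along with the depth and mean pLDDT of each region. If you show the three-dimensional model too, colour it by confidence and explain that the coil is not a defined conformation. Keep the claim to the isolated chain, as you propose, because the prediction does not describe how these proteins associate in dough.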